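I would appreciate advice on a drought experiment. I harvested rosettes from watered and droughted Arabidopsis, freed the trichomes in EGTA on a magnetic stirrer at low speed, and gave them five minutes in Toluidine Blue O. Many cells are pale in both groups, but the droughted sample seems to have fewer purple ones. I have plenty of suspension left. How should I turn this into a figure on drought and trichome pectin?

Restain both groups for an hour or more before making the figure. Trichomes stirred off this gently are usually still pale at five minutes even when they contain pectin, whereas bead-vortexed ones have mostly colored by then. Wall damage probably speeds dye entry, though this has not been demonstrated. Your apparent drought effect could therefore reflect how easily the cells are damaged or penetrated.

Wash the leftovers into phosphate-buffered saline and mix 20 µL portions with equal volumes of 0.02% (w/v) aqueous stain. Hold them away from light for 5, 30, 60 or 120 minutes, then tally purple, faint and clear cells. Build the figure from one shared time at which neither group is still gaining positives. Include vortexed trichomes as a dye control, and treat a portion from each watering regime with Ruthenium Red.

If the gap closes with time, it gives no evidence of pectin loss, although a partial change remains possible. If droughted trichomes remain weak with both prolonged staining and Ruthenium Red, follow up with a chemical measurement such as a uronic acid assay.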